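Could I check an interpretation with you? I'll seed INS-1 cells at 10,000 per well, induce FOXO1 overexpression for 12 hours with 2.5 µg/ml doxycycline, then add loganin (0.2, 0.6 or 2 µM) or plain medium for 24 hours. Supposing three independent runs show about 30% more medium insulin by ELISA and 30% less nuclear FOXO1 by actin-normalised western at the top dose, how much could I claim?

Cell damage deserves a look first, because dying beta cells spill insulin. As a rough estimate, 10,000 INS-1 cells hold 10 ng and release 1–2% per hour, giving 2–5 ng in a day. An extra 30% would equal the stores of about a tenth of the cells, so moderate killing could mimic the result. However, 2 µM loganin is only about 0.8 µg/ml of a polar glycoside with no detergent character, and killing on that scale is unlikely. Nutrient exhaustion is also improbable with so few cells.

The western has tighter margins. Each well supplies roughly 1–2 µg of total protein and only a few tenths of a microgram of nuclear protein, so wells will need pooling or scaling up. Actin in a nuclear fraction partly reflects cytoplasmic carryover, and about 43% more actin would produce an apparent 30% fall in FOXO1. That could happen in one preparation, but it would have to follow the top dose in all three runs, and there is no particular reason to expect that. Reprobing for lamin B would make the figure firmer.

Timing limits the mechanistic reading. If doxycycline is removed when loganin is added, induced FOXO1 may decline substantially over 24 hours. Both arms share that decline, so the comparison remains fair, but less nuclear protein could reflect lower expression, faster degradation or export.

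The supportable claim is that, in doxycycline-induced INS-1 cells, 2 µM loganin increased insulin accumulated over 24 hours by about 30% and lowered actin-normalised nuclear FOXO1 by about 30% relative to plain medium. This is consistent with FOXO1 involvement, although the matching percentages do not establish causation. Claiming rescue would need uninduced controls, and claiming better glucose-stimulated secretion would need a glucose challenge normalised to cell number.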